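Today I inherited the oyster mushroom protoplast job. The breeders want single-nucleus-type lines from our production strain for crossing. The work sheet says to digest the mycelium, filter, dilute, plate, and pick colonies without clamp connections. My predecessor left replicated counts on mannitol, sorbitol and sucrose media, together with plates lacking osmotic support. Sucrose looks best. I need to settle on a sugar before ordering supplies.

I should use the sugar that gives the best regeneration, which appears to be sucrose. I would distrust that rule if I were setting up PEG transformation in an untried fungus. There, the sugar in the buffer and PEG solution can determine whether any transformants appear, and the best one for regrowth may be almost useless. I would then have to cross sugars with PEG concentrations and count transformants.

This work sheet has no DNA or PEG step, though. My protoplasts only need to survive, rebuild their walls and grow, which is exactly what the existing plates measure.

For each medium I will calculate percent regeneration as 100 × (colonies with osmotic support − colonies without) / protoplasts plated. The subtraction removes growth from hyphal fragments and other cells that kept their walls. If sucrose still leads across the replicates, I will order it and proceed. I will plate thinly enough to pick separate colonies, allow time for slow growers, and check for clamps again after subculturing.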